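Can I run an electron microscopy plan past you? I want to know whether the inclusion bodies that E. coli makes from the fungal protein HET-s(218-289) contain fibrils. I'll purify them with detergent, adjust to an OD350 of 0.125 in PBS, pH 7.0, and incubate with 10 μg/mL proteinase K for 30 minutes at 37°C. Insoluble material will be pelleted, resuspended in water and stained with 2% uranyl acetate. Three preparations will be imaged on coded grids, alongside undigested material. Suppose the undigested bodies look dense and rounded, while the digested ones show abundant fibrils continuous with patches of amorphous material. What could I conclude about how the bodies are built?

The fibrils become visible only after proteolysis, and HET-s(218-289) assembles readily at neutral pH, so it is worth asking whether digestion could have made them. For that to happen, the enzyme would have to release largely intact prion domains, which would then have to survive long enough to assemble in quantity.

Your conditions work against that. The HET-s fold needs two repeats spanning most of this short domain, and the soluble form is unfolded and an easy substrate for proteinase K. The enzyme cuts with little sequence preference, so at 10 μg/mL and 37°C it should chop released chains into pieces too short to form that fold. The suspension is also dilute, and the incubation lasts only 30 minutes. Assembly from fragments is therefore an unlikely source of abundant fibrils. Existing amyloid, by contrast, resists digestion and would be left behind, and fibrils running into remnants of amorphous material are what you would expect from partly stripped bodies.

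You can reasonably conclude that the inclusion bodies contain protease-resistant, amyloid-like fibrils, packed together with amorphous material that is more readily digested. The undigested bodies look dense and rounded because they are too thick and tightly packed for negative stain to outline individual fibrils. Seeing the same pattern on coded grids from three preparations would make this a sound qualitative description of their construction.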